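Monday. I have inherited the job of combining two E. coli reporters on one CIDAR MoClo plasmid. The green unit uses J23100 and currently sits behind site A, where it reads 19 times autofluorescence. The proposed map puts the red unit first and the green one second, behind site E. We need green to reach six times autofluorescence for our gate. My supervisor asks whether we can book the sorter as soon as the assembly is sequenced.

A correct sequence will not tell me that it is bright enough. Going from A to E changes four bases that polymerase contacts upstream of this promoter, and I should expect roughly a twelvefold drop. Using 1 + (B - 1)/f, with starting brightness B and fold loss f, I get 1 + 18/12 = 2.5 times background. That fails our gate, so I will hold off booking.

Can green stay behind A? That would be cheapest, although I would then need to measure red in the second position.

If the order is fixed, I won't gamble on a hand-designed neutral spacer, since those vary too. I will make a library behind E, our worse junction, with 36 random bases between scar and promoter. That takes inverse PCR with two 5'-phosphorylated primers carrying 18 degenerate bases apiece, then DpnI and blunt ligation. I will screen about two 96-well plates for geometric means matching today's plasmid, then retest and sequence the best matches. Once the spacer-promoter part holds its level behind both junctions and in the two-color plasmid, we can book.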